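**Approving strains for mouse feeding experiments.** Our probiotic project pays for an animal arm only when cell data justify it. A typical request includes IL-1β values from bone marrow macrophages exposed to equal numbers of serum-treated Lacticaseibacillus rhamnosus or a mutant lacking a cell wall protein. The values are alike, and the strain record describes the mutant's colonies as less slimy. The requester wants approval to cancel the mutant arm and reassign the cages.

Less slimy colonies suggest an altered surface, which could change opsonization and ingestion. Complete these checks before canceling.

1. Measure both strains' IL-1β and antibiotic-protected counts, with and without serum treatment, because extra ingested mutants can disguise weaker induction.
2. Compare at matched intracellular counts, or apply cytochalasin D to both and verify blocked entry. This is necessary because uningested bacteria can stimulate release, and opsonization can lower it.
3. Accept masking only if excess mutant uptake accompanies a matched-load deficit or reduced release under blockade, since counts alone cannot show cause.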